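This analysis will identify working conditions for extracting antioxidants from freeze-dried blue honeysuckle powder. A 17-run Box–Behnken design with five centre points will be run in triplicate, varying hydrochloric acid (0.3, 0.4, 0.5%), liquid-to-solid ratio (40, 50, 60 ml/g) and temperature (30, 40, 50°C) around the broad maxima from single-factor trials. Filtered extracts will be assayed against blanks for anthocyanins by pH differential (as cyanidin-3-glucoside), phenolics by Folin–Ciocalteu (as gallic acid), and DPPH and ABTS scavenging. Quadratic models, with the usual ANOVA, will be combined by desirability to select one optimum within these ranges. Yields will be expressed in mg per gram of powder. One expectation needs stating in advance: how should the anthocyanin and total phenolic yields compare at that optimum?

Anthocyanins are a subset of the phenolics, so the suspicious outcome would be an anthocyanin yield above the total despite clean blanks and good model fits. Working backwards, the first thing those checks would miss is that the assays use different standards. Cyanidin-3-glucoside weighs about 449 g/mol against 170 for gallic acid, so the numerical order isn't guaranteed. However, it reduces Folin reagent strongly, and each milligram should register as very roughly 0.6–1 mg of gallic acid. Reversal would require anthocyanins to supply most of the Folin signal while responding near the low end. Blue honeysuckle is rich in them, but its chlorogenic acid, flavonols, proanthocyanidins and ascorbate all add Folin signal, making reversal unlikely.

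The other hidden step is acid carried into the assays, which could suppress Folin colour without affecting standards made in water. Yet 0.5% hydrochloric acid is at most about 0.14 M, and with ordinary dilution the carbonate is in large excess. Any acid that pulled down the pH 4.5 buffer would lower the anthocyanin reading, so that wouldn't reverse the order either.

State in advance that total phenolics, in mg gallic acid equivalents per gram, should exceed anthocyanins, in mg cyanidin-3-glucoside equivalents per gram, with anthocyanins a substantial contributor. Both describe the same extract at one optimum, so the desirability compromise doesn't change this. Their ratio won't be a true mass fraction, and if the order does reverse, check dilution factors and calibration first.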